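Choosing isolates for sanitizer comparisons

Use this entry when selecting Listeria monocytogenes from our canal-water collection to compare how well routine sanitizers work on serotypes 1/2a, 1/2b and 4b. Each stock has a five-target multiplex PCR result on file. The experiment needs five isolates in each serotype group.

1. Hold back stocks showing only prs and LMOf2365_2059. Besides 1/2b, 3b and 7, surface water yields this pattern from 4b ST782, which lacks LMOf2365_1900, and from 1/2a that lost lmo0737 and gained LMOf2365_2059.
2. Skip repeat PCR, because accurate bands will simply recur.
3. Obtain core-genome clustering against known serotypes, down to the clone, or full O and H serology. These establish ancestry or antigens independently of the markers.
4. Allocate those stocks only after confirmation. Otherwise, your 1/2b group could mix all three serotypes and blur the comparison.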